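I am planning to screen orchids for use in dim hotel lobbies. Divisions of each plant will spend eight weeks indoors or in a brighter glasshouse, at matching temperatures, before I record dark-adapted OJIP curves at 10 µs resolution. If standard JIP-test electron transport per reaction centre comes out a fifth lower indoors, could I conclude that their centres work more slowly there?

Your number depends on an arrangement that is assumed without being measured, and errors in such assumptions tend to masquerade as discoveries. Crystallographers who impose the wrong product pose on a reacting enzyme crystal are left with unexplained density, which they can mistake for an intermediate.

Your assumed arrangement is unconnected photosystems, and your false intermediate could be sluggish centres. Excitation passing between units flattens the initial rise and lowers every calculated flux per centre. Low-light orchids are probably better connected, though evidence is narrow, and that alone could produce a gap of your size.

Before rejecting any plants, take each curve's readings at 50, 100 and 300 µs, 2 ms (FJ) and peak (Fm). Calculate its curvature C = (WE−W)/[VJ×W×(1−WE)], where W = (F100−F50)/(FJ−F50), WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5) and VJ = (FJ−F50)/(Fm−F50). Multiply its fluxes by 1 + C and test these beside the originals. If the indoor deficit disappears, report that it holds only when photosystems are assumed unconnected.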